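When you image neuronal chloride with a YFP-based sensor, it is unsafe to dismiss a rise caused by a chloride channel blocker as a pH or drug artifact. Such blockers can raise intracellular chloride. In cultured hippocampal neurons, NPPB reduces evoked responses yet raises the baseline signal. That rise disappears in low external chloride, a finding that rests on a few cells without pH measurement. In the same system, strychnine enlarges both the sensor response and the depolarization evoked by medium containing glutamate and glycine.

Record at least 4 minutes of baseline in matched vehicle, then apply the blocker alone. For NPPB, start with 40 or 100 μM and allow 3–4 minutes for the signal to settle before measuring evoked responses. Repeat in 8 mM external chloride, replacing NaCl and KCl with 147.5 mM sodium gluconate and 2.8 mM potassium gluconate while keeping 2 mM each of calcium and magnesium chloride. This tests dependence on external chloride whatever the mechanism. When interpreting evoked responses, use current clamp to see whether the blocker shifts resting voltage or blunts the agonist's depolarization.

Chloride enters passively when membrane potential is positive to its reversal potential. In cultured hippocampal neurons, NPPB depolarizes the membrane by about 10 mV, and high potassium raises the sensor signal. One possible explanation is therefore that the blocker depolarizes the cell and drives chloride through routes that remain open. Alternatively, NPPB may impair extrusion and unmask ongoing influx. Neither low chloride nor a voltage measurement separates these explanations.

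If the rise persists in low chloride, check pH and optical interference, since acidification also quenches YFP and NPPB is a protonophore. If it disappears, treat it as probably chloride, and image under gramicidin voltage clamp before attributing it to depolarization.

These effects occur in neonatal mouse hippocampal cultures expressing Cl-Sensor, at 22–24°C in HEPES with tetrodotoxin, using glioma conditioned medium for the evoked responses. They do not extend to every blocker: flufenamic acid leaves the evoked response unchanged. Slices, intact brain, bicarbonate buffer, body temperature, neurons with high resting chloride and genetic channel removal are untested, so regard a chloride rise there as possible without assuming it.

By default, treat a blocker-induced rise as potentially real chloride, and repeat the treatment in low external chloride before calling it an artifact.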